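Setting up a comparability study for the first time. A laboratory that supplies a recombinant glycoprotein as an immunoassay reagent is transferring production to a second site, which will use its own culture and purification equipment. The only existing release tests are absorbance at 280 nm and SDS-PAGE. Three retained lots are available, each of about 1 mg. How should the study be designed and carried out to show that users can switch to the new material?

Compare three independent new-site lots side by side with the three retained lots, using immunoassay performance as the deciding test. Absorbance and SDS-PAGE can miss changes in glycosylation and folding that alter antibody binding.

1. Compare the processes first. Use the same cell bank, medium, resins and elution conditions where possible, since both culture and purification can change the glycoform mixture. If the protein is heavily glycosylated and purified on an antibody column, keep the same clone, because another may select different glycoforms and shift binding even far from its own epitope. If the clone must change, split one harvest between both columns and test each epitope that users rely on.

2. Budget the retained material. From each lot, allow roughly 400 µg for characterisation, 200 µg for immunoassays and 150 µg for stability, reserving the rest. Aliquot once and check storage histories, as ageing can resemble a site difference.

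3. Fix acceptance criteria before testing new lots. Base them on users' needs, assay precision and old-lot variation. Relative potency of 80 to 125% is a common starting point, but calibrators often need 90 to 110% or tighter.

4. Characterise all six lots together. Add size exclusion for aggregates, peptide mapping for identity, IEF for charge, released glycan profiling and a host cell protein assay to the existing tests. Outsource what you lack.

5. Measure potency with full dilution curves in at least three independent runs, using the reagent as customers do. Check parallelism and background, and require the 90% confidence interval for the new-to-old ratio to fall within your limits. Treat lots, rather than wells, as the replicates.

6. Ask two or three users with different antibodies to test about 40 real samples with both materials, including negatives and samples near the cutoff. Assess bias with difference plots and Deming regression.

7. Compare stability after three freeze-thaw cycles and two to four weeks at 25 and 37 °C, and start real-time monitoring.

Approve the switch if performance meets the criteria and any analytical differences are shown not to affect it. A consistent offset may be handled by reassigning the value, whereas sample-dependent bias calls for process correction or user revalidation.

Before the old site stops, request extra material. Then reserve a large new lot as your reference and add potency and size exclusion to routine release.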